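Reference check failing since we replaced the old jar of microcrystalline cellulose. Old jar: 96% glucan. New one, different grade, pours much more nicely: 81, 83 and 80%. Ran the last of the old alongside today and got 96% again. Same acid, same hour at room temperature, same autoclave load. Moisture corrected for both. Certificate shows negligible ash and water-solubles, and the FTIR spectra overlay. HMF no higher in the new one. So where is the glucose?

Most likely it is still cellulose, sitting in the bottom of the tube. Free-flowing grades usually have coarse, agglomerated particles, and an hour in 72% acid can leave some undissolved, probably because the acid penetrates them slowly. Whatever survives that hour is barely touched by the dilute acid in the autoclave. Neither FTIR nor crystallinity need show any difference, and your HMF and old jar results argue against degradation.

Look for white or translucent grains in the hydrolysate or on the filter. If you still have a whole tube, collect the solids, wash them free of acid, dry and weigh them. About 15% of the starting mass would close the gap, and putting that residue through both stages again should give you the glucose.

For the next run, ball-mill the powder, or grind it as finely as you can to pass at least 80 mesh, and remeasure its moisture. Use 1 mL of 72% acid per 100 mg, working it with a glass rod immediately and at intervals. Check against the light that no grains remain before adding water. Run duplicates of ground and unground powder for both one and four hours at room temperature, with glucose recovery standards and an easily hydrolysed cellulose as a control. Rising glucose with steady xylose and mannose means the hour was too short, while falling xylose signals degradation.

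Four hours is only a starting point and may still leave you several percent short, so adopt the mildest treatment that gives full glucose yield and report any shortfall. You can also try a 30 °C water bath for 60 and 120 minutes, stirring every 5 to 10 minutes, but do not assume four hours is harmless at that temperature.

If there is no residue, the next suspect is soluble oligomers left by late dissolution. Autoclave an aliquot of the acidic hydrolysate for another 30 to 60 minutes beside a recovery standard, and a rise in corrected glucose will confirm it. Count xylan and mannan in your total too, although pulp hemicellulose would explain only a few points.

If it stays stubborn, buy a fine grade of around 50 µm, such as Avicel PH-101, as your reference. Either way, check any coarse or dense samples for residue, since they could be reading low while a fine reference passes.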